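Use octanol to remove NEM before GSSG cycling assays

When glutathione disulfide (GSSG) is measured by DTNB/glutathione reductase cycling, the solvent used to remove N-ethylmaleimide (NEM) changes the reaction rate. With yeast reductase and extract making up about a third of the reaction, expect to lose about half the rate after the customary dichloromethane extraction, somewhat more after chloroform and most after ethyl acetate. Octanol preserves nearly all of it. Dichloromethane therefore costs sensitivity and can make samples read about twofold low against unextracted standards.

The likely explanation is that solvent dissolved in the aqueous layer inhibits the enzyme, but this isn't established. The solvents might instead leave behind different amounts of NEM or trichloroacetic acid (TCA), both of which slow the reaction. Octanol works either way.

First, dilute fresh blood tenfold in hypotonic buffer and immediately block reduced glutathione; about 2 mM NEM for two minutes is workable. Add 5 µL of 60% TCA per 150 µL and centrifuge. Avoid perchloric, sulfosalicylic and metaphosphoric acids, which slow cycling much more, even when neutralized.

Next, shake about 150 µL of supernatant with 750 µL of octanol for two minutes. Spin for 30 seconds and discard the upper, octanol layer. Extract three times in total. No evaporation is needed.

Finally, add the aqueous layer to 350 µL of 0.2 M phosphate buffer, pH 7.4, with 5 µL of 2 M Tris base. Calibrate with identically processed standards, which should correct for a slower rate but cannot restore signal.

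To keep another solvent, extract plain buffer and a blood-free NEM/TCA mock with it, and another mock with octanol. Bring all to pH 7.4, add GSSG to 200 nM, and assay like samples beside equally spiked, unextracted buffer. If your solvent's mock retains at least three-quarters of that control's blank-subtracted rate, keep the solvent. Otherwise, slow extracted buffer implicates the solvent itself, while normal extracted buffer suggests leftover NEM or TCA. Switch either way. If the octanol mock also lags, recheck acid, pH and NEM.

The solvent ranking applies to neutralized GSSG standards, and the octanol procedure also agrees with HPLC in human blood. How much the other solvents cost in acidic blood extracts, with other enzyme sources, at smaller extract fractions or after evaporation isn't established.

This effect gives no reason to change solvent for HPLC or mass spectrometry without a reductase step, and total glutathione in untreated hemolysate needs no extraction. Keep an existing dichloromethane protocol if it has identically processed standards, signal well above the blank and close to 100% recovery of GSSG spiked into real samples. Otherwise, extract with octanol.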